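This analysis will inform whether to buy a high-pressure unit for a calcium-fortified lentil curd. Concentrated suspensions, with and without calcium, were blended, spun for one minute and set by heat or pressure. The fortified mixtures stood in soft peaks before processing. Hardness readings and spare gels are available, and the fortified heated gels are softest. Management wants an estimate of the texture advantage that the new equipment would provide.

Those soft peaks suggest a weak gel capable of holding air through the spin. Since heating coarsens bubbles and pressure shrinks them, hardness alone could credit the equipment with an advantage that degassing might also deliver.

We will photograph cross-sections and measure storage modulus at 1 rad/s within the linear range. If fortified heated gels keep their modulus but show more voids, we will remake them, degassing before calcium addition. That remedy is unproven, so we will verify that voids decrease, then base the purchase estimate on the remaining hardness gap.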